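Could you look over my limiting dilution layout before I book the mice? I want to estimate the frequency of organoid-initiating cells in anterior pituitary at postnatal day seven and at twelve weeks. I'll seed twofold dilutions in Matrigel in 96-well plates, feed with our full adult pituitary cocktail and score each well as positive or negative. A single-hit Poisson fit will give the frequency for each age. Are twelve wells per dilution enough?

Address the medium before adding wells. The adult cocktail keeps many capable neonatal cells from forming organoids, and your fit will treat them as absent, shrinking the age gap.

Run every dilution series twice, once in the cocktail and once in your supplemented base plus only RSPO1, EGF, SB202190 and cholera toxin at unchanged concentrations. Base your main frequency ratio on the latter. Extend the pup dilutions downward, since their frequency could rise tenfold or more. This recipe has little independent validation, so use a pilot plate to verify that pup frequency climbs while adult frequency stays steady.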